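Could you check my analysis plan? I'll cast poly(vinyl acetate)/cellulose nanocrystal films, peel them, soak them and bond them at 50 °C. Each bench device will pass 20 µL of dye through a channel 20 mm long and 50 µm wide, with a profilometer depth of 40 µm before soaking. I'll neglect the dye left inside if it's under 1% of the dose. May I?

You're using a dimension taken partway through fabrication to describe the finished object. Early evidence flatters when later demands go untested, much as mouse liver cells can stain for a chemical-activating enzyme yet escape injury, possibly because they activate too little.

Your channels will indeed change. Unless pressed on the mold at 90 °C for an hour, they keep only a quarter to half of their depth through soaking and bonding. But that misleads only if your conclusion needs the depth to be retained, and you need merely a ceiling on volume.

Your dimensions give 40 nL, or 0.2% of the dose, and flattening makes that smaller still. Use the profilometer figure as an upper bound on the liquid left in the channel and neglect that, but check dye recovery separately, since these water-absorbing walls can take up small molecules.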